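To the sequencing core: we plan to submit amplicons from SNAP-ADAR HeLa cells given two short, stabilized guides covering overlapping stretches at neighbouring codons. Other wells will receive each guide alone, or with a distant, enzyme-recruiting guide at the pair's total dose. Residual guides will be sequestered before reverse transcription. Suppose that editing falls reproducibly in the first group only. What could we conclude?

Reply: Two reagents aimed at one region are easily accused of blocking each other. They needn't do so if each withdraws promptly and its modification remains, which probably explains why overlapping SNAP-ADAR guides can succeed in one mix. A drop might instead reflect limited enzyme or delivery.

Your distant partners, however, would place the same demands on both without reducing editing. That leaves the particular pairing as the source of the loss.

You could take the straightforward reading, that these two guides interfere. Co-transfection is the right first attempt, and this is the result that warrants moving beyond it. Go ahead and try staggered delivery or redesigned guides.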